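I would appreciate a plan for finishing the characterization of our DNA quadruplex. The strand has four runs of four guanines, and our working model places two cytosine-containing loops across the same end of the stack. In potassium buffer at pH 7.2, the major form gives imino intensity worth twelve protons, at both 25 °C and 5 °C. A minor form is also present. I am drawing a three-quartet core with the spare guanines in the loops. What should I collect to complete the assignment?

The cytosines meeting at one end of your stack are what catch my attention. Pairing raises their pKa above the free value of about 4.2. A stacked C•C pair switching between protonated and neutral states over microseconds to milliseconds can wipe out all four iminos of the quartet beneath it. Your twelve protons could therefore belong to four quartets. The cold spectrum does not decide this, because the loops may keep moving even below freezing.

1. Settle the folding conditions first. Using separate aliquots in 20 mM potassium phosphate and 30 mM KCl, compare fast and slow cooling at about pH 5.8 and 7.2. Keep the preparation richest in your major form. Extra salt can add broad background after acidic quenching.
2. Take that folded sample through approximately pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, recording at 25 °C. This is the decisive experiment. Never reanneal between points, as that resets the mixture.
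3. Check conformer ratios from resolved aromatic peaks each time. Iminos that come and go within a persistent fingerprint suggest local exchange, whereas a new peak set suggests refolding.
4. Integrate where the iminos are fullest, probably below pH 6. The quartet count is A/(4a), with A the conformer's total Hoogsteen imino area and a its average resolved one-proton area. Use areas because four protons can share one peak. Treat alkaline counts as support only, given solvent exchange.
5. Compare the number of cytosine H5–H6 TOCSY cross-peaks with the number of cytosines. A shortfall indicates exchange or overlap. Track guanine H8 shifts to locate the affected layer. Warming may sharpen loop peaks without necessarily restoring iminos.
6. Confirm every quartet through cyclic H1–H8 NOEs at your chosen pH, resolving overlap with site-specific nitrogen-15 labels.

The mechanism is inferred from limited evidence, so your fold may have a different pH window or none. Carry the acidic count back to pH 7.2 only if step 3 shows that the fold survived.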